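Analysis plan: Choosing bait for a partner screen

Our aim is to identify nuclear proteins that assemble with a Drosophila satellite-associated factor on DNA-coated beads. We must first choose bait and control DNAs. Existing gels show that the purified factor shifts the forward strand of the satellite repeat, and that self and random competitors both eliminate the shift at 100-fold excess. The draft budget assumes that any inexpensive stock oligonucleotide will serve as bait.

Bait selection will wait for affinity measurements. Such a large excess lets weakly bound DNA compete, so the gels leave strong selectivity possible, and they never tested the reverse strand. Arbitrary bait could therefore capture little factor.

We will determine apparent dissociation constants by surface plasmon resonance for the forward strand, reverse strand, duplex and scrambles matched for length and composition. If a preference emerges, the tightest binder becomes the bait and its scramble the control. If affinities are similar, any tested DNA can serve, with bare beads as the control.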